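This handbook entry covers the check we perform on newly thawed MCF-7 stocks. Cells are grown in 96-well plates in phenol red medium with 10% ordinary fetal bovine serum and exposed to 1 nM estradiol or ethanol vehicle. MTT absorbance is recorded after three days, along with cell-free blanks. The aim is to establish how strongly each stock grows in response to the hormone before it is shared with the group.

The usual approach is to spike hormone into the seeding medium and wait, but secreted factors then accumulate and can hide the response. A flat result is easily blamed on background estrogen, although this medium contains only about 7 pM estradiol and phenol red contributes little.

1. Seed 1,000 cells in 100 µL and allow overnight attachment. Sparse cultures condition their medium more slowly.
2. Add 5 µL of 1 µM estradiol to 5 mL of fresh, warm medium, and prepare a matching vehicle. Premixing lets you exchange the whole volume.
3. Empty a few wells at a time to prevent drying, and immediately add 100 µL down the wall.
4. **Repeat the complete exchange every 24 hours, including vehicle wells.** Re-dosing, stronger doses and extra volume all leave the secreted factors behind.
5. Calculate (treated − blank)/(vehicle − blank), and confirm with counts because MTT measures metabolism.

The supporting evidence is limited and mostly from larger wells. On first use, compare against unchanged medium at two densities, giving each condition its own vehicle.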